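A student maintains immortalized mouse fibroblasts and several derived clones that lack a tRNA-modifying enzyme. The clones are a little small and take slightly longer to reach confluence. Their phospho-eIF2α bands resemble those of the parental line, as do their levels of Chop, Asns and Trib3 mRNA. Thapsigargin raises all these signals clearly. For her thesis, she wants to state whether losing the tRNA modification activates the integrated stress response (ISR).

**1. What can she state now?**

She can say that the markers were unchanged and that low-level activation remains possible. In cells that have lived with a defect for many passages, feedback and adaptation may dampen both eIF2α phosphorylation and transcriptional output. All her markers could therefore miss the same weak response. Thapsigargin produces a large response and says nothing about their sensitivity to a small one.

**2. What experiment should she do?**

She should measure ATF4 translation. She transduces each line with a red fluorescent protein placed behind ATF4's two upstream open reading frames. GFP, driven by a second copy of the same promoter, controls for promoter activity and global translation. She keeps transduction below 50% and sorts the lines identically.

Each line receives vehicle or the ISR inhibitor ISRIB, starting from 500 nM for 24 hours. Overnight thapsigargin, starting from 250 nM, checks inducibility. Both doses need titrating in fibroblasts. She records at least 5,000 single cells per sample by flow cytometry on four separate days, calculates red/GFP for each cell, and computes:

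R = sample median ratio / same-day vehicle-treated parental median ratio.

Days are her replicates, and their scatter tells her whether to add more. Finally, she expresses the blue-tagged enzyme or the blue fluorescent tag alone and compares R in blue-positive cells.

**3. What would justify calling the ISR active?**

R must reproducibly exceed 1 across clones and move toward parental levels with both ISRIB and the restored enzyme. She should inspect each color, since dimmer GFP alone raises R, and test the genotype-by-treatment interaction, since ISRIB can lower the parental signal too. More ribosome footprints on endogenous Atf4 without more mRNA would strengthen the case. The approach has had little validation and has no established fold-change cutoff, so these controls must carry her conclusion.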